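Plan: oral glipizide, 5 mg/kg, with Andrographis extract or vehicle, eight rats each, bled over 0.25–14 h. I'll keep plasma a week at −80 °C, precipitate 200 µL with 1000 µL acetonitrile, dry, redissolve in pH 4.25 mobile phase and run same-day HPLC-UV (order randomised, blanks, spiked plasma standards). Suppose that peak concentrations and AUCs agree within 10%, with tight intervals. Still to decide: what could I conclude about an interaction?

I first wonder whether the handling could flatten a real difference. A week at −80 °C should be harmless to glipizide. Five volumes of acetonitrile will release it from albumin, and gentle drying won't evaporate it. At pH 4.25 it is mostly neutral and poorly water-soluble, but I expect only micrograms per millilitre, which a mobile phase containing organic solvent should hold. Any proportional loss to the pellet or tube also affects my spiked standards and both groups.

The extract is the one ingredient my standards lack. Could its constituents or metabolites absorb under the glipizide peak? To fake agreement, they would have to coelute and closely offset a real fall in both peak concentration and AUC. That is unlikely, and plasma from an extract-only rat would check it.

I also have to remember that precipitation gives me total drug, and that concentration doesn't tell me the glucose response. Andrographis could lower glucose independently without moving either curve.

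I could conclude that this extract, at this dose and schedule, has no appreciable effect on total glipizide exposure in rats, provided the 90% intervals for the ratios lie within 0.80–1.25. That is a sound negative pharmacokinetic result. Whether the combination increases hypoglycaemia would need glucose measurements.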